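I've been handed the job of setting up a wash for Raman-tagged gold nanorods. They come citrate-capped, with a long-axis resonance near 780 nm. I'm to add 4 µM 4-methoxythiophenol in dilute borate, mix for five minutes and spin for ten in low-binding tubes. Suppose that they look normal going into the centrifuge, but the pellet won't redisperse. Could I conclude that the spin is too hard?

Two things will have happened to those rods: a change of surface and a compaction. If a coating removes part of the charge holding particles apart, they can look healthy while dilute and still stick once crowded. The step at which the damage appears needn't be the one that caused it.

In my case the thiol takes citrate's place, and the centrifuge does the crowding. I could spend a week lowering the speed, leaving ever more rods in the supernatant, when the trouble lies with the reporter.

Methoxy fails in just this way on citrate gold spheres. Their stability goes with the substituent's Hammett constant, so polar electron donors such as methoxy (σp −0.27), hydroxy and amino aggregate them, while electron-withdrawing groups preserve the negative charge. The boundary near −0.2 rests on few compounds, and I can't assume that it holds for rods.

I'll therefore spin uncoated, methoxy-coated and cyano-coated rods together, and compare the height and width of the 780 nm peak after resuspension, along with zeta potential. If even the uncoated rods fail, the speed is a fair suspect. If only methoxy fails, I'll change the reporter. My shortlist will be those with strongly positive σp, namely nitro (0.78), cyano (0.66) and trifluoromethyl (0.54), and I'll take the clearest spectrum among those that survive the wash.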